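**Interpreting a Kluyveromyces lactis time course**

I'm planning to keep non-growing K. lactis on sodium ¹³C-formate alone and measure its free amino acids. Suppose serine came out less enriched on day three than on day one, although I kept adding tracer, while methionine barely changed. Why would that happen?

That pattern is established in resting Komagataella phaffii: label fades despite refeeding, while methionine's persists. The cause remains open. Starvation might release unlabelled biomass carbon, or rising pH might slow uptake.

For your species, check serine, glycine and aspartate in duplicates, with unlabelled controls, at 24 and 72 hours, each 2 hours after refeeding. If everything matches the controls, look earlier. If clear label lasts, keep day three and that feeding. A decrease exceeding replicate and measurement variation confirms loss without explaining it, and you should then harvest at 24 hours.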